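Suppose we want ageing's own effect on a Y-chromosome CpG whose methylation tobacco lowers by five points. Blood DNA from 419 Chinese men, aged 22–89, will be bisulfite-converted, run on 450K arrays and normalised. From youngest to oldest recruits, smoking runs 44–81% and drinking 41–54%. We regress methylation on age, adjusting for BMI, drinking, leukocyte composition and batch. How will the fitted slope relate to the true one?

I notice that smoking is missing from the covariates, although it lowers methylation at this site and becomes more common with age in these recruits. The age term will therefore absorb part of tobacco's effect.

To size that, I take the rise from 44% to 81%, which is 0.37, and multiply it by five points. The oldest men will sit about 1.85 points lower than the youngest through smoking alone. Spread over 67 years, that is roughly 0.03 points per year, assuming a fairly steady rise. Age effects at individual CpGs are often only hundredths of a point per year, so this matters.

Could the other adjustments rescue it? Drinking tends to accompany smoking, but it rises only 13 percentage points and is a weak proxy. Leukocyte composition would capture only the part of tobacco's effect that works through cell mix. I would expect most of the bias to remain.

The fitted slope will be more negative than the true one, by roughly 0.3 points per decade. A real decline will be exaggerated, no effect will look like a decline, and a real gain will be reduced or even reversed. I would add smoking status, ideally with pack-years, and check the slope in never-smokers.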